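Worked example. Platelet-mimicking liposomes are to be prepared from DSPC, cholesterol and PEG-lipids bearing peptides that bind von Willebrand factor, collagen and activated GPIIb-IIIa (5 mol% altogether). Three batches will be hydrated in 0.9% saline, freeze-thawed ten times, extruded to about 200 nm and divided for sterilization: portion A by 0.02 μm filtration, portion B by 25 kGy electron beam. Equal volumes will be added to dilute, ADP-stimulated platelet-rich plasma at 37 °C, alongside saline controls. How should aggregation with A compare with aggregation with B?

First consider what each portion will contain after treatment. A 0.02 μm filter has 20 nm pores, one tenth of the liposome diameter. DSPC and cholesterol form stiff bilayers, and 200 nm vesicles will not squeeze through such pores at ordinary filtration pressures. The membrane will retain them and probably clog, so whatever filtrate emerges will be essentially saline. Adding equal volumes therefore will not deliver equal doses.

Could irradiation leave B equally inactive? Radicals generated at 25 kGy can oxidize some peptide and cholesterol, but saturated DSPC is relatively resistant, and each vesicle carries thousands of peptides. Partial damage might reduce potency, but erasing the difference would require losing most of the binding activity. B should still be able to bridge ADP-activated platelets through GPIIb-IIIa.

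The pore size may be a slip for 0.2 μm, the usual sterilizing grade. Even that can retain many 200 nm vesicles, so a fair comparison would use somewhat smaller liposomes, with size checked and lipid concentration matched after treatment.

As written, **A should give about the same ADP-induced aggregation as the saline control, and B should give more**, because filtration has removed the liposomes from A.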